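Even a clear, centrifuged cell extract still holds DNA and RNA. I read that these raise fluorescence anisotropy, a measure of how slowly a probe tumbles, probably by increasing viscosity. The probe then seems to have caught a protein.

I also read about ion-conductance microscopy, where a pipette traces a surface without touching it. Strong surface charge narrows the gap, making the substrate seem lower and a weakly charged coating thicker. Both instruments fold a bystander into the measurement.

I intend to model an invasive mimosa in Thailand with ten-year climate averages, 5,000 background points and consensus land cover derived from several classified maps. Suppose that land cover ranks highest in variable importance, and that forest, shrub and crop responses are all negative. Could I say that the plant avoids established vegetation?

My predictor also contains a bystander, whose variation could be mistaken for the real thing. Cover is my protein or thickness, and map agreement is my nucleic acid or charge. Disputed pixels score highly for nothing, so living in them looks like avoiding everything. High importance would not tell these apart.

I could not say it yet, because consensus values mix cover with agreement. I will map the top class value in every non-water pixel and compare presences with background. If suitability peaks where that value is low, I will report an association with uncertain cover, and seek field evidence before mentioning avoidance or edges.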